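A strong local change looks weak once it is added to everything around it. That links two things I read today.

Deleting a gene in some of the cells repairing a mouse skull can reduce bone growth at the outer surface and wound edge. A scan of total bone may miss this, because old bone and untouched inner growth dominate.

Similarly, male flies have enlarged brain regions that straddle the standard anatomical compartments. Measuring whole compartments mixes those regions with tissue that differs little between the sexes, and obscures the best evidence of sex.

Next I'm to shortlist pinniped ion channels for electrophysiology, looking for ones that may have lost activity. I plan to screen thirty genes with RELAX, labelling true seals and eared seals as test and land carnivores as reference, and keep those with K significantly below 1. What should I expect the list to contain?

Each score merges two lineages, so a shift in just one can be swamped. The clade is my whole scan or compartment, and a relaxed family is the affected patch. I expect a list favouring widely relaxed genes and possibly missing family-specific candidates.

Unlike those volumes, K can also point significantly the wrong way, with one family driving intensification while the other relaxes. Rechecking only near misses therefore won't do. For all thirty genes, I'll run each family against the same explicit reference, leave the other unlabelled, correct for multiple tests, and shortlist genes relaxed in either.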